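To count the symbiont Richelia inside diatoms, oceanographers filter seawater and look for orange fluorescence. In some blooms it glows red, for unknown reasons, and blends with its host's chloroplasts, so occupied cells are scored as empty. A count based on one appearance omits whatever takes another.

**Exercise.**

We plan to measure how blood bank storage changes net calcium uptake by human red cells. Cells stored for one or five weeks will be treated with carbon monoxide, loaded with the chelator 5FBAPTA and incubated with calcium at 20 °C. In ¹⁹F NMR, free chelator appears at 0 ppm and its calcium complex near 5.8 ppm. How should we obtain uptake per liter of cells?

**Solution.** Here too a total rests on one signature, and will fall short if part of the target looks different. The 5.8 ppm peak corresponds to the orange glow. The red symbionts have their counterpart in calcium complex that is probably attached to hemoglobin, whose signal broadens into the baseline at 20 °C. Counting two peaks would make cells of either age seem less leaky than they are.

Roughly a third of the chelated calcium can be missed, though that estimate rests on little evidence. After incubation, wash in calcium-free saline, lyse by freezing and thawing, and record relaxed spectra at 37 °C. Fit the free peak (F), the bound peak (B) and the broad peak near 7.3 ppm (P). Multiply (B + P)/(F + B + P) by total chelator per liter of cells, and subtract the starting value.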